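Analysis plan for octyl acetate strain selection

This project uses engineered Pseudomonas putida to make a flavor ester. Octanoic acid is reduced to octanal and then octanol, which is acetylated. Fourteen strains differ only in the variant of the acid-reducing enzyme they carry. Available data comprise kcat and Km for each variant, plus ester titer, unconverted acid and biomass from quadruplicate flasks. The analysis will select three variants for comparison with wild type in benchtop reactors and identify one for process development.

Rationale. Candidates will cover a wide range of activities, deliberately including a slow one. Ranking by speed or acid consumption could exclude the best reactor strain. When octanal forms faster than it is removed, it can harm cells or revert to acid, wasting ATP and NADPH. Unconverted acid is therefore compatible with either insufficient or excessive activity, and the lower flux in flasks may mask the excess.

Step 1. We will exclude only variants with impaired growth or ester titers clearly below wild type, judged against variation among replicates. Acid levels will not affect eligibility.

Step 2. For each eligible variant, we will calculate v = kcat × S/(Km + S) over a plausible range of intracellular octanoate concentrations, S. Both v and kcat/Km will be expressed relative to wild type, because S is poorly known.

Step 3. One reactor will go to the least active eligible variant and one to the highest flask producer. The third variant will fill the largest gap among those two and wild type. This coverage will be preserved if titers cannot be distinguished.

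Step 4. Ester, acid and biomass will be plotted over time, with octanal where measurable. Improved growth and conversion at lower activity will be read as suggesting overload. We will test that interpretation by lowering expression of the wild-type enzyme. If raising expression instead improves reactor titer without harming growth, faster variants will be favored.

Step 5. The leading strain will be replicated and evaluated in fed-batch before additional mutagenesis. A stall will prompt examination of the octanal-reducing enzyme and its cofactor, with any replacement assessed under feeding as well as in batch.

Limitations. The evidence that slow variants can win is narrow and comes from a different pathway. It justifies one reactor slot, without predicting the outcome. Unless octanal is measured, any accumulation will be reported as an inference.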